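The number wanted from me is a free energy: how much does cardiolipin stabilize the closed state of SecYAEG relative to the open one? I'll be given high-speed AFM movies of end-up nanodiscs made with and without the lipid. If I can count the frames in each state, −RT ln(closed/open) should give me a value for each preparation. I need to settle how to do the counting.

I should take the counts from a joint classifier and denoiser trained on line-jittered simulations. Picking the best-correlating structure is unsafe, because movement between scan lines removes over half the exact-state accuracy in simulated images of this complex, and wrong labels would feed straight into my ratio. I'll cluster a simulated transition, render clean and jittered pairs covering the distortion in both preparations, and train on those. Fitting will serve only to orient the assigned structures on denoised frames. The network's closed and open totals go into the formula.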